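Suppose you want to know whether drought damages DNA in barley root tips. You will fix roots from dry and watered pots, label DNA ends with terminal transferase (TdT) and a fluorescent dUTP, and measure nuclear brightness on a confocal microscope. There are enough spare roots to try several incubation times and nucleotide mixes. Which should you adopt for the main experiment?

**What would hastily picking the brightest reaction get wrong?** It could count background as drought damage. In fixed human cells, longer reactions with less natural dNTP reportedly give more signals, but nobody knows whether the extras are breaks. Roots need their own check.

**How should you compare reactions?** Run each on deliberately damaged roots, such as irradiated ones, and untreated roots, with no-TdT controls. Image identically, then subtract untreated from damaged brightness.

**Which reaction wins?** Adopt the one with the largest difference and little no-TdT signal, and report drought relative to watered roots.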